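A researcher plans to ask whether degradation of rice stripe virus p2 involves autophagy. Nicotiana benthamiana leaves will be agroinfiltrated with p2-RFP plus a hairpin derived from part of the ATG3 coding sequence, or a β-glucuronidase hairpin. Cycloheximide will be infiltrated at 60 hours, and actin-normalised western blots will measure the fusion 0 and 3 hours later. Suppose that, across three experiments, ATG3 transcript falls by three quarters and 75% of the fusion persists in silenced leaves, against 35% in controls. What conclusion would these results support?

Cycloheximide stops new synthesis, so the fraction remaining reflects degradation of existing protein. Controls lose 65% in three hours, whereas silenced leaves lose 25%. Assuming first-order decay, the half-life rises from roughly two hours to roughly seven. The β-glucuronidase hairpin controls for infiltration and for triggering RNA silencing.

Could the hairpin also affect other autophagy genes? Direct silencing needs closely matching stretches of about 21 nucleotides, and the different ATG genes are largely unrelated in sequence. The likeliest additional target is another ATG3 copy, which would serve the same purpose. Moreover, the question concerns the pathway, so even if another autophagy gene were affected, the stabilisation would still implicate autophagy.

ATG3 is needed to attach ATG8 to lipid as autophagosomes form, and its knockdown reproducibly slows loss of the fusion. The remaining turnover could reflect residual ATG3 or another route. The results support the conclusion that autophagy contributes substantially to the degradation of p2, measured as p2-RFP, in N. benthamiana.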